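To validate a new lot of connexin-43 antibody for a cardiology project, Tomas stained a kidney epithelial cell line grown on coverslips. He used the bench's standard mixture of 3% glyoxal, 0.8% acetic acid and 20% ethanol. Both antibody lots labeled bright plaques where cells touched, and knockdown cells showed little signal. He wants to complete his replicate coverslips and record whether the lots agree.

The comparison is sound as performed. Acetic acid becomes a concern when fixing heart tissue, because there it can wipe out the improvement glyoxal offers for junctional proteins. Tomas fixed a cultured monolayer, which is the kind of sample his mixture was designed for. The bright plaques and their loss after knockdown show that the antibody is reaching its target. He should finish the replicates with the same fixative, image both lots at matched exposure and report their agreement in these cells. Nothing needs to be repeated without acid.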